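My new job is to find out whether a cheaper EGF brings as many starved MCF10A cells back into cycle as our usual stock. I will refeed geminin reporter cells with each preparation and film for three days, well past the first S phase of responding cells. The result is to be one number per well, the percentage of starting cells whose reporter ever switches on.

A geminin reporter begins to accumulate when APC/C-Cdh1 turns off, so it tells me about replication only indirectly. That distinction matters for timing. In MCF10A cells on their first cycle after starvation, median EdU becomes detectable about an hour after onset, whereas the two roughly coincide in cycling cells. If I were picking out early S-phase cells, or comparing entry times with an unstarved culture, I would end the movie with an EdU pulse and line the staining up with the traces.

But I only need a yes or no for each cell, and the movie continues long after the responders have entered S phase. Moving an entry time by an hour would leave that cell in the same column. This holds whether synthesis starts late or merely starts slowly.

So I will score as usual, with no added pulse or offset. I will apply one onset rule to both EGF preparations, count each starting cell once, divide the number that switch on by the number followed, and compare the percentages across replicate wells.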